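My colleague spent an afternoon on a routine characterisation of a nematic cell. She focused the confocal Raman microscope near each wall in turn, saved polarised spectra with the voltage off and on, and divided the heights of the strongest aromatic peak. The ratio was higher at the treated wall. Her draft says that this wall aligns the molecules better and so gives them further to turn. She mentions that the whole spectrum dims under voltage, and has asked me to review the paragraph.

The dimming of the whole spectrum deserves attention first, because it suggests that the collection of light changed along with the molecules. Switching alters the refractive index, moving and deforming the focal volume at a fixed stage setting. The resulting signal change differs between depths and stays in her ratios. Her explanation is plausible, but the gap could be mostly optical even if the walls do align differently.

My main request is that she divide every spectrum by a polarisation-insensitive band of the liquid crystal itself. If the material is 5CB, the 625 cm⁻¹ band serves as the reference N for the sensitive band S near 1605 cm⁻¹. Using spectra polarised along the rubbing direction, she should calculate R = (S_off/N_off)/(S_on/N_on) at each wall and carry the noise in N into the error bars. Tabulating N_off/N_on will show how much the optics contributed. If the gap disappears in R, it was optical. If it persists beyond the uncertainty, she has support for unequal reorientation.

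The reference needs validating, since this approach has been demonstrated on a narrow range of samples and fails if N responds to orientation. Turning the laser polarisation on a uniform, untwisted cell should modulate S and leave N flat.

Any repeat measurements should use a thin coverslip and a small pinhole, as thick glass can blur the two walls together. A polarisation-insensitive marker in the alignment coating would peak at the interface in a depth scan, and a change in its intensity on switching would reveal a focus change. The denominator should still be the liquid crystal's band.

She should test her claim about better initial alignment separately, using field-off S/N. Matching field-on spectra at 0° and 90° would support alignment along the viewing axis.

Finally, similar R values would not rule out an anchored layer thinner than the focus. If she recorded no reference band, the draft must say that her ratios cannot establish different reorientation.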